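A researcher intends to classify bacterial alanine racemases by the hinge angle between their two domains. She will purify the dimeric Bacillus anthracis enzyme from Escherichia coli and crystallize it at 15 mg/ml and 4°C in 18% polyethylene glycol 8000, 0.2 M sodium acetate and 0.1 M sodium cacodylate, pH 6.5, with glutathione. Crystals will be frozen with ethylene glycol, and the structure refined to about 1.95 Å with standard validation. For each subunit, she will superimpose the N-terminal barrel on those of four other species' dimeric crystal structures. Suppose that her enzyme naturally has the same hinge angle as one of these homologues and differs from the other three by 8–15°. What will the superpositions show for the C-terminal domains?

What are we actually measuring? Once we fit the N-terminal barrels, any displacement of the C-terminal domains reflects their orientation relative to the barrel, plus local structural differences. A rotation of 8–15° moves atoms 20 Å from the axis by roughly 3–5 Å. Coordinate errors at 1.95 Å are roughly a few tenths of an ångström. If there were no hinge difference, we would see overlapping cores with scattered differences in loops, and no coherent rotation.

Could crystal contacts create or hide that rotation? They would have to turn a domain by several degrees to blur the grouping, and by about 8° to mimic the nearest alternative. That is plausible for a loosely hinged monomer. Here, however, we have a head-to-tail dimer in which each barrel packs against its partner's C-terminal domain to build the active sites. That extensive interface braces the hinge, and all our comparison structures are dimers too. Lattice contacts and freezing are more likely to contribute roughly a degree or two. If the two subunits are crystallographically independent, their agreement gives us a useful check.

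We should also consider acetate, which at 0.2 M can occupy the substrate carboxylate site. Could it close the domains? Small ligands in alanine racemases generally produce local adjustments, without a large domain closure, so an effect approaching 8° is unlikely.

We therefore expect the C-terminal domain of each subunit to overlay closely on that of the matching homologue, within a couple of degrees and roughly 1 Å over the conserved core. Against the other three, we should see it swung as a nearly rigid body by about 8–15°, with offsets of several ångströms that grow with distance from the hinge axis. The superpositions should recover the natural grouping.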